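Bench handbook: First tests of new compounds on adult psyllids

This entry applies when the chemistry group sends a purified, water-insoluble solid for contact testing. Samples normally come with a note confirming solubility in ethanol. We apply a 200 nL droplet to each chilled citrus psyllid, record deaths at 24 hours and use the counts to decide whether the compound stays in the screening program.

1. Add Tween-80 to ethanol at 0.01% (v/v), using a hundredfold dilution of 1% stock. Ethanol alone can dissolve a potent compound yet deliver too little to kill.
2. Use this mixture for all doses and controls, so that only the compound varies.
3. Before recording a negative, compare equal doses with and without Tween-80 against their respective controls. Potency differences can exceed tenfold, but evidence across compounds is sparse.
4. Change solvent or increase doses only after both versions fail, because doing so earlier can leave poor delivery undetected.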